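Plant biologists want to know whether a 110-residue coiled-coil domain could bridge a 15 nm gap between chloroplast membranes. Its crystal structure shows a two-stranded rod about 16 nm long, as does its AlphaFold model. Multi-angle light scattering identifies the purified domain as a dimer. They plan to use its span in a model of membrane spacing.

The required measurement follows from how particles scatter. Visible light has a wavelength far larger than this domain, so it reports mass without resolving shape. Two straight helices and two hairpins look alike. Their packing energies can also be similar, allowing crystal and prediction to share one mistake.

X-rays resolve distances within the particle. At 1.5 Å per residue, a straight chain spans about 165 Å, whereas a hairpin spans roughly 80 Å, far short of the gap. Halving length at constant volume doubles cross-sectional area, increasing the radius about 1.4-fold.

For randomly oriented rods, the long axis contributes a factor of 1/q to the intensity I, where q = 4π sin(θ)/λ. Thickness contributes exp(−q²Rc²/2), where Rc is the cross-sectional radius of gyration. Multiplying and taking logarithms gives ln[qI(q)] = constant − q²Rc²/2. This leads to the procedure.

1. Because mixtures add their signals, measure masses of the native and crystallised constructs over a tenfold concentration span. Record size-exclusion-coupled small-angle X-ray scattering where one species predominates.
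2. Transform the curve into the distance distribution P(r). Compare its endpoint with the crystal length, accounting for absent residues.
3. Fit the equation's linear region with qRc below about 1.3. Empirically, two-helix rods give 8–9 Å and four-helix rods give 10–14 Å. These guides fail for globular particles. Half length together with four-helix thickness is the key sign of folding back.
4. Fit every complete candidate to the whole profile, seeking matching mass and dimensions, featureless residuals and χ² near 1–2.
5. If hairpins are indicated, build and refit them. An extended antiparallel tetramer, if available, can be cut at its midpoint and closed with short loops around its preserved core.
6. Compare stability in repeated molecular dynamics runs with controls displaced in register by one to eight residues.

Similar registers or orientations still require crosslinking or mutagenesis. How often crystals and predictions jointly mislead is unknown, so let the measured length decide the span.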